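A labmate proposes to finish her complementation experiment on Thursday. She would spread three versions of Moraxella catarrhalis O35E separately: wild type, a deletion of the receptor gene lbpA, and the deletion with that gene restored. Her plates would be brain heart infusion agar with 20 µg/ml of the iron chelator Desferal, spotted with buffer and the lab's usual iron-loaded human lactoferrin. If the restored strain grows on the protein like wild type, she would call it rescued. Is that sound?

Her plan passes review. Lawn-free plates mislead when a strain can feed without its receptor, as happens with human transferrin: on this agar at 20 µg/ml, O35E lacking the transferrin receptor TbpA grows like wild type. A rescue would be invisible under those conditions. Her protein is lactoferrin, however, and O35E lacking LbpA already fails on it at 20 µg/ml. Restored growth beside the blank deletion plate therefore means what she thinks it means. She should keep her recipe and run the experiment on Thursday.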